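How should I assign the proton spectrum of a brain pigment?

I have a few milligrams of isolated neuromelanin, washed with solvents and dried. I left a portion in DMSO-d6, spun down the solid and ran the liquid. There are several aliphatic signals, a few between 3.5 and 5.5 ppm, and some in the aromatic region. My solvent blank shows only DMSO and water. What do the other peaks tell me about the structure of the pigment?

Best answer: Your spectrum comes from two sources, the roughly 5% of the pigment that dissolves and any loose compounds that the solid releases. With only about 50 µg dissolving per milligram, traces look prominent and exaggerate the aromatic and protein signals. Your blank never touched the solid, so it cannot reveal them. Assign peaks only after re-extracting the same pellet and measuring diffusion.

1. Stir about 1 mg of dry pigment very slowly in 0.7 mL of DMSO-d6 for 48 hours. Sonication is unnecessary, and its effects are untested.
2. Centrifuge, take only clear liquid, and save the pellet.
3. Use WATERGATE water suppression and 1.5 Hz line broadening. Start with about 8,000 scans at 400 MHz, adjusting for signal-to-noise at 5.1 ppm.
4. Extract that pellet two or three more times with fresh solvent, acquiring identically. Dolichol signals at 1.6, 2.0 and 5.1 ppm should stay. The 7.2 ppm peak washes out, so do not call it melanin. Probable protein signals at 3.7, 4.6 and 5.5 ppm go too.
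5. Run water-suppressed DOSY, starting with a 200 ms diffusion time, 2 ms gradients and 32 gradient strengths. Distrust anything faster than the 5.1 ppm signal, and watch for contaminants at 6.5, 8.2 and 8.5 ppm.
6. Confirm by COSY and HSQC that the 5.1 ppm proton correlates with protons at 2.0 ppm and carbon near 125 ppm. The 0.85 and 1.2 ppm peaks belong to other, saturated chains.

For size, convert the diffusion coefficient D using r = kT/(6πηD) and M = (4/3)πr³ρN. Here k is Boltzmann's constant, T is absolute temperature, η is 2.2 mPa·s at 25 °C, ρ is taken as 1 g/cm³, and N is Avogadro's number. Expect roughly 1.4–52 kDa, assuming spheres.

What survives is mainly lipid, and its survival suggests covalent attachment without proving it. The proton-poor melanic part is effectively invisible, so you cannot measure melanin content this way.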